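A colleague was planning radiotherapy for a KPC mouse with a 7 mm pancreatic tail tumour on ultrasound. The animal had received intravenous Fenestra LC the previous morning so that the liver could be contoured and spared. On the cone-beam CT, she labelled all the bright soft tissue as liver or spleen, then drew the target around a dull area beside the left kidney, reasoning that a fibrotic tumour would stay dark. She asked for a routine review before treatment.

This plan risks sparing part of the tumour as though it were liver or spleen. Fenestra LC slowly accumulates in spontaneous KPC tumours despite their dense stroma and poor perfusion. A day after injection, some parts can match liver while others remain as dull as kidney. Her target may therefore contain only the dull portion, or neighbouring tissue.

The scan was well timed, so she can redraw on it. She should trace liver and spleen by shape and position, then look for a separate, mottled mass where ultrasound placed the tumour. The target must enclose that whole mass, both bright and dim, because a threshold could leave tumour out. Before any later fraction, she should check the remaining contrast rather than automatically reinjecting. It can last six days or more, by then mostly at the border.

This pattern has been described only qualitatively, in few mice. She can confirm it by scanning an excised tumour beside the same animal's liver, spleen and kidney.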